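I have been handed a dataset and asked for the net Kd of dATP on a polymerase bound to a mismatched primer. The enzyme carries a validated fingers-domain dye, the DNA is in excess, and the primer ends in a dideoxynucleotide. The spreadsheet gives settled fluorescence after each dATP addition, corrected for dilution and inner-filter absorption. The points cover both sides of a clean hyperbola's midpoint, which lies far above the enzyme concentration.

The normal move is to fit a hyperbola and call its midpoint Kd, and that can go wrong when the plotted quantity is an incorporation rate. Even with sluggish mismatch extension, rates may go on rising after the active site is occupied, possibly because another nucleotide binds weakly and speeds the reaction. In that case I would want binding measured separately.

Here, though, the primer has no 3′-OH. Nothing is incorporated, so there is no chemical step for extra dATP to accelerate. These settled readings already measure binding at equilibrium, and the ordinary interpretation holds.

I will fit F = F₀ + ΔF[dATP]/(Kd + [dATP]). Since the midpoint is far above the enzyme concentration, total dATP is a good stand-in for free dATP, and I do not need the quadratic form. The optical corrections have been made. After looking over the residuals, I will report the fitted value and its confidence interval as the net Kd for the dideoxy-terminated complex. This request needs no further experiments.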